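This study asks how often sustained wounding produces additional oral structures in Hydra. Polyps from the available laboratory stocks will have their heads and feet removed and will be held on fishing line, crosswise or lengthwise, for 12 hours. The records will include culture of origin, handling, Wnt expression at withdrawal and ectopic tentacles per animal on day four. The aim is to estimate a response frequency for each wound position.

Frequencies will be calculated separately by strain, as animals with ectopic tentacles divided by animals scored. Pooling would mislead, because Basel and 105 respond whereas AEP does not. Wnt induction occurs in all three and will not count as success. Since the strain evidence is limited and covers only crosswise wounds, every stock will be piloted against Basel.

Aboral estimates will use only animals whose oral half was amputated at withdrawal. Left attached, the regenerating oral end inhibits the opposite wound and conceals its capacity to form a head.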